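Dear student,

A fungus with a gene under an artificial off switch can grow normally, yet have oversized cells before anyone throws the switch. Comparing on with off then understates the gene's importance, as the unmodified parent would reveal.

Likewise, worms cannot metabolise mirror-image glucose, which makes it an attractive control for ordinary glucose. But it can provoke the same response, so subtracting it erases a real effect. Each control has already travelled part of the treatment's road.

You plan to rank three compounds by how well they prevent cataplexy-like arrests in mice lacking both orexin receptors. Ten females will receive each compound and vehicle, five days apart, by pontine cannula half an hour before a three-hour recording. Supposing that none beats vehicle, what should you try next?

Before raising doses, examine your baseline. An implanted, infused mouse resembles the altered fungus, and vehicle, like the mirror sugar, may deliver the very response you want. You could discard three good compounds.

The evidence is thin, but expect cannulation plus vehicle to remove about 95% of arrests, probably through stress. Fewer than one per session leaves room for large increases and almost none for prevention. Record pilot mice before surgery, after recovery and after vehicle. If systemic ranking would serve, dose unoperated mice intraperitoneally, since saline by that route preserves arrests. Otherwise, pilot habituation or remote infusion, both untested, and resume ranking only once vehicle counts rise.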